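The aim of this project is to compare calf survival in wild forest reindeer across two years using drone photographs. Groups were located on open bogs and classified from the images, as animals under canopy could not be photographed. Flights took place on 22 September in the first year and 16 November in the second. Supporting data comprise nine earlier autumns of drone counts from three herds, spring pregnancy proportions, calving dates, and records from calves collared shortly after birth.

A quick comparison would read a higher November ratio as better survival, and even call it conservative. However, the photographed ratio can increase while calves are being lost, possibly because mothers are late to join groups in the open. Sharp images cannot recover animals that were never in view. In caribou, two months can add anywhere from almost nothing to around twenty calves per 100 cows. That evidence is regional and the mechanism untested, so we will estimate our own date effect.

First, earlier drone counts will be fitted as ratio = intercept + b × day of year + c × year, with herd as a random intercept and separate fits for growth and decline. We will plot flight date against year to verify that their effects can be distinguished.

Second, both counts will be referred to 20 October, within the sampled season, using adjusted ratio = observed ratio − b × (flight day − reference day).

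Third, the comparison will be repeated at each confidence limit of b, regardless of significance, with sampling error included. If b cannot be estimated, we will explore slopes from −1 to 14 calves per 100 cows per 30 days, purely as sensitivity scenarios. Whenever the 55-day gap and sampling error could explain the difference, our conclusion will be that no change in survival has been established.

Fourth, survival will be calculated as adjusted calves per cow divided by the spring proportion pregnant. This requires negligible cow mortality and will run low if barren cows were missed in spring.

Finally, collars will provide a check on survival to 20 October. Because a sample of early calves overstates survival, we will fit a Cox model on collaring date and average its predictions over the herd's birth-date distribution. Agreement may be only partial, and both estimates will be reported. No slope will be applied outside autumn.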